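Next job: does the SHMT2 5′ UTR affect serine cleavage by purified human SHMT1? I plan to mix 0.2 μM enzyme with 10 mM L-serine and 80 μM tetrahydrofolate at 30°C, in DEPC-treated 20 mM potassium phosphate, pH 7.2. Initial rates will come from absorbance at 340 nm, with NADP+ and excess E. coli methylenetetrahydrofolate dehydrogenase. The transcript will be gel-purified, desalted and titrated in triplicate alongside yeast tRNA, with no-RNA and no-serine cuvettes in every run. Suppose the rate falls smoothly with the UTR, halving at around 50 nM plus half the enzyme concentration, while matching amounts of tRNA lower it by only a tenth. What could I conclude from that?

Your signal is NADPH made by the dehydrogenase, so the first thing to consider is whether the RNA could be slowing that enzyme instead of SHMT1. Your no-serine cuvettes wouldn't reveal this. However, with the coupling enzyme in excess, partial inhibition mainly lengthens the lag and barely changes the steady rate. If you have roughly tenfold to twentyfold spare capacity, about 150 nM UTR would need to remove 90 to 95% of it or more to halve the signal. That would require tight binding of a human transcript by a bacterial folate enzyme that is largely indifferent to tRNA. This is unlikely, whereas SHMT1 is an established RNA-binding protein. Doubling the dehydrogenase at the midpoint would be an easy confirmation.

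The RNA could also act as a general polyanion, particularly in such a low-salt buffer. The weak tRNA effect argues against that being the main explanation. If you matched by moles, the longer UTR supplies a few times more phosphate, so length could contribute to the preference, and the comparison doesn't establish recognition of a particular sequence. Simple substrate sequestration is implausible, with tetrahydrofolate about 500-fold above the RNA at the midpoint and serine far higher.

You could conclude that the SHMT2 5′ UTR inhibits serine cleavage by purified SHMT1, and does so considerably more effectively than yeast tRNA. The midpoint is about 150 nM total RNA. Subtracting half the enzyme concentration is the appropriate tight-binding correction, giving an apparent inhibition constant of about 50 nM, provided your 0.2 μM represents the concentration of RNA-binding sites. Report that value as specific to these substrate and salt conditions. The inhibition mechanism and its importance in cells would be separate questions.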